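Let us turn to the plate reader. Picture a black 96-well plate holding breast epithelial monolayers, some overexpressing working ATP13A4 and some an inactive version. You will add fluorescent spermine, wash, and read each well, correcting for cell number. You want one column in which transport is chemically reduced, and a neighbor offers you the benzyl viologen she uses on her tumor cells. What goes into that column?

The same fluorescent signal can have different drug sensitivities in different cells. Benzyl viologen may dim your neighbor's cells, with their native uptake, and leave your ATP13A4 overexpressers fully bright. So give your probe a competitor. Put 10 µM MGBG, the spermidine analog methylglyoxal bis(guanylhydrazone), into that column 30 minutes ahead of the probe. Wells with working transporter should fall toward the inactive ones, though perhaps only partway. We know this from just one overexpression background, so try both compounds on your first plate and confirm that the cells survive.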